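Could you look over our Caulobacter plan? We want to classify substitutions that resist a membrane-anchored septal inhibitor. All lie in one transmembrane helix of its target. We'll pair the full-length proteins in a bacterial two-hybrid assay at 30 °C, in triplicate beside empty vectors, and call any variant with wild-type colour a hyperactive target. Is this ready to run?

Background colour is the usual worry, but your empty vectors will expose that.

I'm more concerned that an unchanged signal in a substitute setting is being taken as proof of an unchanged event in the native cell. Whole proteins can keep a reporter going after their useful association has failed. Nobody knows why, though overexpression or additional contacts might contribute.

With one Bacillus inhibitor, helix substitutions can abolish septal recruitment without visibly altering full-length two-hybrid colour. That is only a suspicion for Caulobacter, but if it applies, you would label targets hyperactive when they simply fail to attract the inhibitor.

So hold off on that label. Put each substitution at the native locus, and count the fraction of independently marked division rings containing fluorescent inhibitor. Diffuse inhibitor beside intact rings indicates failed recruitment, provided the fusion is intact and similarly abundant. Then, if a stable segment localizes by itself, repeat the two-hybrid with that segment against wild-type and resistant targets, keeping the full-length inhibitor alongside.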